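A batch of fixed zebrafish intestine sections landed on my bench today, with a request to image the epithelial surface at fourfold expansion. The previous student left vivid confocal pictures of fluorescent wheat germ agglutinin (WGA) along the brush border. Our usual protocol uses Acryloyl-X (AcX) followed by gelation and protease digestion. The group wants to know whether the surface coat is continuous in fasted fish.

A quick run could show a faint, broken coat and blame fasting for label that simply washed away. AcX anchors through amines, and WGA has few lysines, so neither those vivid pictures nor antibody retention predicts what will remain.

I will begin with mild permeabilization and an overnight stain in biotinylated WGA at 5–20 µg/mL. After washing comes a night in acrylamide-modified streptavidin at 10–20 µg/mL, with no free biotin present. This must precede gelation, because the streptavidin holds the pattern by copolymerizing. I will then wash, apply AcX, gel, digest and rinse out the protease. An overnight soak in 1 µM biotin-coupled fluorophore, followed by washing and expansion, provides the image.

These amounts are provisional, the approach comes from mouse brain, and experience differs between labs. I will check it on fed fish beside a no-WGA control and a direct stain, measuring the latter's retention as background-subtracted total signal after expansion over that before, with volume and settings matched. I will also verify labeling through the depth before interpreting any gap.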